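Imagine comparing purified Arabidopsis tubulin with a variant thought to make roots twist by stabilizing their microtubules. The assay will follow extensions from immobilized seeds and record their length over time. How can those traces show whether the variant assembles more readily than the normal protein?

A growing end gains subunits in proportion to free tubulin concentration C and loses them at a roughly constant rate. Its speed is therefore v = aC − b, where a reflects the apparent on-rate constant.

That line is observable only within a window. With too little tubulin, seeds stay bare, and with too much, spontaneous nucleation spoils the measurement. A mutation favoring assembly can move the window, so an active variant may give nothing usable at normal concentrations.

It follows that you must locate its window first. Dilute pure variant from the normal range to well below it, beside a wild-type control. Shared concentrations permit direct comparison. Separate windows still permit comparison of a, since a line's slope is the same wherever you sample it.

With no window, there is no line to fit. Mixing 1:1 with wild type works for yeast α-V410A, but whether that carries over to plant tubulin is unknown. Test it against wild type at equal totals, chosen so that half the total of wild type cannot grow alone, and run that control too. Use pure-variant rates wherever you can get them, and otherwise attribute any rates to the mixture.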